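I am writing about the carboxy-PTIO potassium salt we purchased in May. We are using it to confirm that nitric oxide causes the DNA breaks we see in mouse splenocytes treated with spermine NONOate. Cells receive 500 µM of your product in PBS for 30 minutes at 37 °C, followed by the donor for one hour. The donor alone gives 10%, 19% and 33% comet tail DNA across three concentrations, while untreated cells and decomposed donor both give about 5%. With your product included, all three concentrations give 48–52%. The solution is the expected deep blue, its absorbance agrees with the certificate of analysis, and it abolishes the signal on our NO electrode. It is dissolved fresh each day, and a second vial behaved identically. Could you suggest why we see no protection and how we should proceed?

The most likely explanation is that 500 µM carboxy-PTIO is itself damaging the splenocytes' DNA under these conditions and hiding any protection, since you see about 50% tail DNA regardless of donor dose. Your checks indicate that the material is sound, but you do not mention a scavenger-only control. The compound can cause substantial comet damage in lymphocytes by itself, but appears harmless or protective in some other cells and assays, so this needs checking in yours.

Please run carboxy-PTIO at 0, 25, 50, 100, 200 and 500 µM for the full 90 minutes, with and without your middle donor concentration, and measure viability alongside. If it gives similar damage alone, choose the highest concentration that leaves tail DNA at your untreated level and confirm on your electrode that it still removes NO for the whole hour. Do not simply subtract the scavenger-only value, because a high, flat response would then look like complete protection. Adding the scavenger just before the donor and including glucose in the PBS should also reduce stress on the cells.

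If it is harmless alone, the likely cause is nitrogen dioxide, which carboxy-PTIO produces when it reacts with NO. This can break DNA even though the electrode signal has disappeared.

In that case, or if no harmless concentration scavenges adequately, use oxyhaemoglobin, which converts NO to nitrate. Keep haem in excess over the total NO released, allowing up to two NO per donor molecule, include a haemoglobin-only control, and wash the cells before embedding. Your dose response and decomposed-donor control already support a role for NO, and this result does not overturn them.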